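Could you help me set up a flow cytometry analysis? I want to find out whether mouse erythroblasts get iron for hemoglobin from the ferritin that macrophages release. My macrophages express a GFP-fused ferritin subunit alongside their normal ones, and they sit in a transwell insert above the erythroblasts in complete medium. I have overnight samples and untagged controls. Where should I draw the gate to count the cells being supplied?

Gating on GFP is customary, but it could miss supplied cells wherever you draw the line. Each tag may accompany a thousand iron atoms, and tagged cages may bind poorly. Measure recovery from starvation instead. Iron-deplete erythroblasts that endocytose normally, then culture them without transferrin in untagged loaded ferritin, empty ferritin, denatured loaded ferritin, free iron, or buffer, matching iron doses where applicable. Assay heme per viable cell. If intact loaded ferritin restores heme best, you have indirect evidence that it can supply them. An empty GFP gate settles nothing.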